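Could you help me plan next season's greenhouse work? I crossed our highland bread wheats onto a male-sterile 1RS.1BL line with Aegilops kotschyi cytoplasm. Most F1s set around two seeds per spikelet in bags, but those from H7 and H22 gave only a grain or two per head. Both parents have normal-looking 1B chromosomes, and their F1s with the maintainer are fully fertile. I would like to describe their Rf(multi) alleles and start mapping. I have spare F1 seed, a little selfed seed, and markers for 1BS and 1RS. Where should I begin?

Begin with a backcross, and hold off on mapping, because both wheats may well have ordinary restorers. A nearly sterile F1 can yield backcross plants with normal restoration, although they carry just one 1BS, exactly as it did. Your fertile maintainer hybrids do not exclude this. They tie the problem to the cytoplasm but cannot tie it to that arm.

First, sow the spare F1 seed and put pollen from the 1RS.1BL maintainer on those plants. Crossing in this direction preserves the kotschyi cytoplasm and leaves H7 or H22 as the only source of intact 1BS.

Second, run your markers on the seedlings and retain those with both 1BS and 1RS. Eggs transmit the two chromosomes normally, so roughly half should qualify.

Third, put three controls on the same bench: your sterile line, wheat-cytoplasm plants and a known restorer in single dose. Bag heads before anthesis and work out seeds per spikelet plant by plant.

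Fourth, compare your selections with the single-dose control. Look for about two seeds per spikelet, since one copy does not normally reach the full three or so. If they get there, as I think most likely, describe the allele as functional despite its F1.

Fifth, if a family stays sterile, take it through more backcrosses and try a second tester. Only sterility that holds up in both would justify reporting a nonrestoring allele. Should you want either wheat as a hybrid parent, also test that exact cross, as restoration can differ sharply between females.

Please do not use the selfed seed as a shortcut. Pollen carrying the restorer tends to outcompete the rest in this cytoplasm, so an F2 may contain hardly any sterile plants where you would expect one in four.

I cannot tell you why such F1s fail, though genetic background is plausible. The evidence is too thin to promise recovery, and your backcross will show whether it happens in these two.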